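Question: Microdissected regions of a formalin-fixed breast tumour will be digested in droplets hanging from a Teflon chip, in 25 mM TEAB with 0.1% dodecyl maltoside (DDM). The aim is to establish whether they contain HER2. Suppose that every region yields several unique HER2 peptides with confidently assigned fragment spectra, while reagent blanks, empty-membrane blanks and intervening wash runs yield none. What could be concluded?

Model answer: The method borrows an additive from work in plastic vessels, and a borrowed additive can reduce sensitivity where its protection is no longer needed. In hanging droplets, DDM can lower identifications relative to plain buffer, by an unknown mechanism. The evidence is inconsistent across laboratories, so anyone seeking maximum depth should check it on their own tissue.

That penalty, however, makes proteins go undetected. It would weaken a claim of absence, whereas this claim rests on a positive identification. Reduced depth cannot create several unique peptides with convincing spectra, and the blanks and washes address contamination and carryover.

The regions therefore contain HER2. Other proteins may well have been missed, but the detection can be reported as it stands, with no change of buffer or repeat preparation.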